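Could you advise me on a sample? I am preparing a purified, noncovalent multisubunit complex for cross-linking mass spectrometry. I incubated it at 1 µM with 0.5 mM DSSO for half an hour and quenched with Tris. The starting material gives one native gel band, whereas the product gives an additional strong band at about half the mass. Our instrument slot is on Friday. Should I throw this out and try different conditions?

Keep it until you have checked it in solution. DSSO can leave a complex assembled yet liable to fall apart during native electrophoresis. How widely this occurs is uncertain, so your gel cannot settle the matter.

Equilibrate a size-exclusion column in physiological buffer, choosing one that distinguishes half, whole and double complexes. Inject starting material and product separately at similar concentrations. If they elute alike, digest the product peak for Friday despite the gel. If other species emerge, pool only clearly separated intact complex. Start again only if that leaves too little.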